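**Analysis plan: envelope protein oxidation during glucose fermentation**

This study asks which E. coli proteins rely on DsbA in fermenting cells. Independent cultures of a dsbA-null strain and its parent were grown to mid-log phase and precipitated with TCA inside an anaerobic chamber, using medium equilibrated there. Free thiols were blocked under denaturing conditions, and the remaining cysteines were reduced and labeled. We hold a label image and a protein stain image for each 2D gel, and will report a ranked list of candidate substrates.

A hasty ranking by label intensity would confuse a protein that has become scarcer with one that has lost its disulfide. We will therefore compare label per unit of protein.

A separate concern arises when such cultures are grown in air. Some substrates then become oxidized without DsbA, hiding their dependence, and both strains need to be grown in filled, sealed tubes beside an aerated pair. Our cells were grown and acid-quenched in an anaerobic chamber, so oxygen was not available to mask the defect. No additional cultures are needed, and the ordinary comparison of the two strains will proceed.

1. We will match spots across gels, subtract local background and exclude saturated measurements.
2. Both images will be normalized to EF-Tu, GapA, GroEL and other abundant cytoplasmic proteins unaffected by the deletion. Total label is unsuitable as a reference because DsbA substrates account for much of it.
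3. For each spot in each culture, we will divide normalized label by normalized stain.
4. We will divide the parent's value by the mutant's. Spots that reproducibly reach at least 1.5-fold across independent cultures will be ranked by that quotient.
5. Candidates will be identified and assessed for an envelope location and conserved pairs of cysteines.
6. Spots missing from the mutant will be listed separately, because a substrate that cannot form its disulfide may be degraded and yield no ratio.
7. OmpA will serve as the internal control. It should be well labeled in the parent and weakly labeled in the mutant. If it is not, we will examine the blocking step, sample handling and the medium before interpreting other spots.

A well-measured spot with an unchanged ratio will be reported as showing no detectable DsbA dependence. All conclusions will apply to fermentative growth, which is the condition the study asks about.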